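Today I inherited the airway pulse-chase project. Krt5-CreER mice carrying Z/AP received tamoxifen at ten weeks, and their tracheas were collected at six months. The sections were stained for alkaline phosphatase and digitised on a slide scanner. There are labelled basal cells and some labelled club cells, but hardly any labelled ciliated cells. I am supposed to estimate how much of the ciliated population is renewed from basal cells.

Dividing stained ciliated cells by all ciliated cells assumes that Z/AP recombines in adult basal cells and stays on as their descendants differentiate. I know neither. Slow turnover could explain the pattern, but labelled progenitors without expected progeny also suggest reporter failure.

Another basal driver would leave that doubt intact. In the postnatal nose, both P0-Cre and Wnt1-Cre can leave receptor neurons dark among labelled neighbours with CAG-CAT-EGFP, though P0-Cre labels some with ROSA26-lacZ. Laboratories do not all find the same thing, and I cannot assume it applies to trachea, so I need to test it.

1. My priority is crossing Krt5-CreER to ROSA26-YFP, which changes locus and promoter, and repeating the same schedule.
2. I will recombine each reporter with germline Cre and measure the labelled share of basal, club and ciliated cells at six months. A share far short of 100% makes negatives in that class uninformative.
3. I will separately induce a ubiquitous CreER at ten weeks and check basal cells soon afterwards. In blood, Z/AP can respond well to early Cre and poorly to later Cre, so the germline control is insufficient.
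4. I will stain both reporter proteins with antibodies and set cutoffs on Cre-negative tracheas processed alongside them.
5. I will sample the whole tracheal length to catch scattered clones, keeping fractions separate by animal, cell class and reporter.
6. Should the reporters conflict, I will sort unlabelled ciliated cells and test for the recombined allele by PCR. Finding it points to expression or detection. Finding only the intact allele cannot exclude Cre exposure.
7. For positives, I will check for Cre in ciliated cells themselves and confirm with a second basal driver on the validated reporter, ideally adding a Cre-free trace.

Until a reporter passes steps 2 and 3, I will list the ciliated contribution as unresolved.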